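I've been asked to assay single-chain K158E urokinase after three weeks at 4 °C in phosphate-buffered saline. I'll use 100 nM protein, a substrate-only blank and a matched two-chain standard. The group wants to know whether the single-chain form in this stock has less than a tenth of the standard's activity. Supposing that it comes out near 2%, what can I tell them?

Spontaneous substrate hydrolysis is the obvious worry with a slow rate, but the blank takes care of that.

Then there are those weeks in which the molecules can act on each other. Samples drift when that is allowed, as platelets in citrated blood gradually clump on a mixer and drop out of the count. K158E can be cut after residue 158 during cold storage, apparently by urokinase itself, so much of my signal could be two-chain enzyme.

That would mislead me if I needed the intrinsic rate itself. But they want a ceiling, and two-chain enzyme can only push the reading up. If the mixture gives 2%, its single-chain portion is comfortably below 10%. I'll run the assay as planned and, given that result, answer yes, reporting 2% as an upper limit.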